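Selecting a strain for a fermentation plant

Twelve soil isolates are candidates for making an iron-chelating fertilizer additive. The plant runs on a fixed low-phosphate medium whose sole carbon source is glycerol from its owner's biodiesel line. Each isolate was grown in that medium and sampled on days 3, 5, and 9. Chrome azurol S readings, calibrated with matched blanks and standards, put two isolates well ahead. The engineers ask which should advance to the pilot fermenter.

Advance the two leaders. A screen on one carbon source misleads when the aim is to learn what strains can produce under a free choice of medium, because a strain that is weak on one substrate may excel on another. That aim calls for parallel glucose and succinate cultures.

Here the plant's medium is fixed, and the isolates were tested in it. A higher titer on another substrate would be of no use to this process. Rank the isolates by their best titers on glycerol, and treat close values as ties.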